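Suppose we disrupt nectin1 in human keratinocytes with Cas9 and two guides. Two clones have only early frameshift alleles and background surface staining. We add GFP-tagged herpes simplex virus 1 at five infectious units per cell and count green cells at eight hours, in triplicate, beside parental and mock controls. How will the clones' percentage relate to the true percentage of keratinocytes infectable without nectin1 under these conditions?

My first question is whether these clones fairly stand in for keratinocytes lacking nectin1. Clonal knockouts were developed largely in robust, fairly uniform cell lines, and they rely on the edit removing the protein and on each clone resembling its parent.

Could a little nectin1 survive below the staining limit? Virus can use fewer receptors than an antibody can detect, so staining alone wouldn't settle it. But every allele has an early frameshift, and nectin1 needs its N-terminal signal peptide to reach the surface and its first immunoglobulin domain to bind glycoprotein D. Restarting translation downstream would lose the signal peptide, while skipping the affected exon would probably remove that peptide or the binding site. Protein made before editing has been diluted away during cloning. Enough functional receptor to shift the count in both clones therefore seems unlikely.

Resemblance to the parent is less assured, because keratinocytes vary in differentiation and cloning selects good proliferators. That could alter their levels of HVEM, the main alternative receptor. However, expanded clones regenerate a range of differentiation states, and nothing here suggests a large bias. Marked disagreement between the two clones would be the warning. The assay itself suits these cells, since eight hours allows GFP expression with little secondary spread, and five units per cell should infect nearly all fully susceptible cells.

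I would expect the clones' percentage to approximate the true percentage infectable without nectin1 at this dose and time. I would read green cells above mock as real nectin1-independent infection, plausibly through HVEM.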